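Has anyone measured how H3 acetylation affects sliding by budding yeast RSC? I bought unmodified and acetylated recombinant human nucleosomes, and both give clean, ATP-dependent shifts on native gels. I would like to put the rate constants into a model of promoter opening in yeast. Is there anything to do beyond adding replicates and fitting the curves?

Yes, check whether human histones are a fair stand-in for yeast ones. Replicates will sharpen your numbers without showing whether they apply to yeast chromatin. For yeast INO80, vertebrate histones cost a factor of tens in speed and conceal a nucleotide-driven rearrangement, even though the response to linker length looks healthy. That is a single remodeler on an artificial sequence, so test RSC directly.

Start with a small preparation of unmodified, fully yeast nucleosomes on exactly the DNA your supplier uses. Run it alongside the unmodified human material at 10 nM, with about 40 nM RSC, and verify that more enzyme adds no speed. If the first time point is already near completion, move all reactions to 10°C or roughly 80 µM ATP. Fit the shifted fraction with y = p + (y0 − p)exp(−kt), in which y0 is the baseline, p the endpoint and k the rate constant.

If k depends on species, measure the acetylation effect in a yeast background. Xenopus H4 is an acceptable shortcut for INO80, but validate it against your all-yeast preparation before using it with RSC.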